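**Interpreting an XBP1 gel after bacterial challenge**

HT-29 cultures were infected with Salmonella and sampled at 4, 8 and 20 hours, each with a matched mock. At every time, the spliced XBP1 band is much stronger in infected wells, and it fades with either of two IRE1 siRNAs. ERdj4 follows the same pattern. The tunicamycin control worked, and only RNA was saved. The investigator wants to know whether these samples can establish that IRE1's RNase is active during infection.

They can, and the standard splicing analysis is appropriate.

This assay misleads when a flat result is taken to mean that IRE1 is off. Infected cells can lose RTCB, the ligase that joins cut XBP1 RNA, while phosphorylated IRE1 continues signalling to JNK. That situation calls for early phospho-IRE1 and RTCB blots. Here, however, spliced product accumulates in the infected cultures and depends on IRE1. Both cutting and joining have occurred, so there is no negative result to explain.

**Complete the analysis as usual.**

1. Confirm that the no-template and no-reverse-transcriptase controls are clean, and use the tunicamycin lane to identify the spliced product.
2. Quantify well-separated bands from an unsaturated image. If a hybrid band interferes, use splice-specific qPCR on the saved RNA.
3. Calculate spliced ÷ (spliced + unspliced) for every sample.
4. Compare each infected value with the mock from the same hour, and check that the increase exceeds variation among biological replicates.
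5. Verify that both siRNAs lowered IRE1 mRNA, and show their effect on splicing beside the control siRNA.
6. Normalise ERdj4 to stable reference genes. Present it as a consequence of XBP1 splicing, since it is not an independent measure of the sensor.
7. Score the RNase as active at each time with a reproducible, IRE1-dependent increase.

There is no need to repeat the infection to collect protein for this claim. Keep the conclusion to RNase activity and XBP1 output in the cultures as a whole, because the experiment did not address kinase signalling or distinguish infected cells from their neighbours.

Laboratories report differing effects of infection on splicing. If you change the cell line or bacterial strain, check that the spliced product still rises before carrying this conclusion over.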